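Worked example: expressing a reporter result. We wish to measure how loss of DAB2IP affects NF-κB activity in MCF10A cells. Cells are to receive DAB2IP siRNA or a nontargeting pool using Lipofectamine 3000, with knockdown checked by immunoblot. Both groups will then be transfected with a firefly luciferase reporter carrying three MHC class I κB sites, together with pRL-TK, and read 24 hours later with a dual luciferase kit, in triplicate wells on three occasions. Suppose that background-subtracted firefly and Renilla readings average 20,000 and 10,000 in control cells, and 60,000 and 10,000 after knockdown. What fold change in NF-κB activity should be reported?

The first thing to inspect is the Renilla signal, because a ratio can rise simply through a fall in its denominator. Here it is 10,000 in both groups, so the whole change lies in the firefly signal.

Could knockdown raise firefly output without acting through NF-κB? A general increase in transfection or expression should lift Renilla too, and it has not. An effect through the plasmid backbone would have to triple output selectively from a reporter whose activity is driven mainly by its κB sites. Nothing here suggests that, and both groups received the same plasmids and lipid treatment. The direction also fits the role of DAB2IP as a restraint on NF-κB signalling. The usual calculation therefore applies.

The control ratio is 20,000/10,000 = 2, and the knockdown ratio is 60,000/10,000 = 6. The fold change is 6/2 = 3.

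Report a threefold increase in NF-κB reporter activity after DAB2IP knockdown relative to the nontargeting control, with variability calculated across the three independent experiments (n = 3).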